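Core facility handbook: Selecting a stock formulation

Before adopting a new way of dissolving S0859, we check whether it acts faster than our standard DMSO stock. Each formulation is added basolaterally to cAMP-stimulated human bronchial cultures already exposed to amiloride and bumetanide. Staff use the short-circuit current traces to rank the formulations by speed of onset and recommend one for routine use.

1. Record each formulation under CFTR block. S0859 still evokes a short-lived increase that can mimic slow delivery. CaCCinh-A01 inhibits it, suggesting, without proving, calcium-activated chloride channel involvement.
2. Fit beyond that increase, since including it could reorder the ranking.
3. If suppressing it instead, confirm that CaCCinh-A01 eliminates it without reducing CFTR current, because the blocker is imperfectly selective.
4. If subtracting it, require a blocked response that finishes at baseline. Some preparations lose current without CFTR, so subtraction would cancel true inhibition.
5. Rank only these fits, because uncorrected ones mix two responses.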